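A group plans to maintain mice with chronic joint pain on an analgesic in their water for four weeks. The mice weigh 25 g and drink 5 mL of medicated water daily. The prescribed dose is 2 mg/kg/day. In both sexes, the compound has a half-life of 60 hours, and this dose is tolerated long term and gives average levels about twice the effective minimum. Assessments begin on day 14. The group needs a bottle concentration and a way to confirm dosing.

Start with what enters the animal. A mouse drinking V mL/day of a solution containing C mg/mL takes in C × V mg/day. Dividing by its weight W in kilograms gives the dose D, so C = D × W ÷ V.

Next, consider when the drug enters. Mice drink mostly in darkness, while elimination continues all day. If a constant proportion is removed each hour, the amount halves with every half-life, and the fraction left after t hours without intake is 0.5^(t ÷ half-life).

A daily total misleads when that fraction becomes small over the light phase. Meloxicam, with a mouse half-life near 2.3 hours, retains about 3% over twelve hours. It can therefore leave daytime gaps even at doses that injure the gut, and calls for another drug or route.

Here the half-life is 60 hours. Even if the mice drank nothing all day, the fraction left would be 0.5^(12 ÷ 60), or 87%. A dip of 13% cannot take an average of twice the effective minimum below that minimum. The daily total is a sound guide, and the ordinary calculation applies.

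1. Substitute the values to obtain C = 2 × 0.025 ÷ 5 = 0.01 mg/mL. A 200 mL bottle needs 2 mg.

2. Weigh bottles daily. Subtract the loss from a bottle on an empty cage, treat each gram as one milliliter, and divide by the number of mice.

3. Recover the achieved dose as C × V ÷ W. An intake of 4.8 mL would give 1.92 mg/kg/day. Adjust the concentration if weight or consumption drifts.

4. Allow for accumulation. The fraction of steady state reached is 1 − 0.5^(t ÷ 60), or about 98% after fourteen days, so the assessment schedule is suitable. Arrange pain relief for the initial buildup with the veterinarian.

The group can proceed with 0.01 mg/mL, bottle weighing and routine welfare checks.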